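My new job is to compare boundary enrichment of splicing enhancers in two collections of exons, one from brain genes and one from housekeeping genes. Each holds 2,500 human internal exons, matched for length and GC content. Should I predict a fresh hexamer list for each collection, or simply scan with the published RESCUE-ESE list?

Comparing groups by predicted motifs makes me think of zebrafish. Its own list is mostly C-rich and A-poor and favours amino acids shunned near its mammal-like boundaries, so it probably manufactures a species difference. Composition and motif-free trends expose the mismatch. But that trap needs the groups to be scored by different lists, one of them misleading.

Both my collections are human. The published list gives them a single yardstick, already known to agree with human boundary trends, whereas fresh predictions would introduce two untested ones. I'll use the published list as usual, calculate matches per hexamer window, and compare flank with core in each collection.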